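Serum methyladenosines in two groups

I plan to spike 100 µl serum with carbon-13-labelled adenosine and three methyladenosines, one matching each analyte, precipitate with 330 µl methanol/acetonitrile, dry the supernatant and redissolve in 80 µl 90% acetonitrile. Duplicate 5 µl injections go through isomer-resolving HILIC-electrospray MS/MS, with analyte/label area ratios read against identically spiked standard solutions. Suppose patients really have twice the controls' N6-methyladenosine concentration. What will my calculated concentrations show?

Each analyte has its own carbon-13-labelled standard, added before precipitation. That matters because this simple extract retains salts and phospholipids, which can suppress or enhance electrospray ionisation relative to your clean calibrators. To distort the concentrations, however, they would have to affect the analyte and its label differently. Carbon-13 analogues co-elute with their unlabelled counterparts and ionise in the same way, so if a serum halves the N6-methyladenosine signal, it also halves the label's signal and the ratio is unchanged. Losses during precipitation, drying and redissolving cancel likewise. Strong suppression would make small peaks noisier, but would not systematically shift the ratio while they remain quantifiable. Your separation also keeps the other methyladenosine isomers out of the peak.

Calibration against the standard solutions is therefore sound. Your calculated concentrations should be close to the true serum values, with patients showing about twice the controls' N6-methyladenosine, within ordinary measurement and sampling variation.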